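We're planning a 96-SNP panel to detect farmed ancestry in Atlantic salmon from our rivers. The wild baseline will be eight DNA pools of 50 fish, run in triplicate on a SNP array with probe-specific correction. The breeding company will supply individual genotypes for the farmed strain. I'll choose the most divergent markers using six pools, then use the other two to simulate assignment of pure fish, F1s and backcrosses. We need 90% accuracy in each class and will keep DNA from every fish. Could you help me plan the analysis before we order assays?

Start by measuring how much pooling exaggerates the separation between your populations. Salmon pools on arrays give higher Fst than the same fish typed individually, by roughly 15% genome-wide and 6% at markers chosen for divergence. This persists with replicates, probe correction and an r² above 0.99 against true frequencies. Your two reserved pools share the bias, so they may also make the panel look better than it is.

Genotype the members of one or two pools individually at the 96 SNPs. Calculate Fst against the same farmed sample twice, once from the pool readings and once from the genotypes. If the pooled value is no higher, simulate without adjustment. If it is higher, or you cannot do the typing, proceed as follows.

1. In the wild data, change frequencies of 0 to 0.025 and of 1 to 0.975. If you have paired data, let the true frequencies of alleles scored as absent guide those limits. Leave the farmed data alone.
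2. For each wild frequency f, draw from Beta(kf, k(1 − f)) with k = 200. Keep the first draw that is closer than f to the farmed frequency.
3. Simulate both parental populations and confirm that panel Fst falls. Aim for at least your measured gap, or about 7% without one, and lower k if you need a larger drop.
4. Simulate assignment with both the original and the adjusted frequencies.

The shift and its target are reasonable precautions, though neither is proven to improve predictions of real accuracy.

Whether or not you adjust, deal with marker selection bias by repeating the simulations with wild and farmed populations that had no role in choosing the SNPs.

Order the assays if every class reaches 90% in all these runs. If the panel passes only unadjusted, genotype the wild baseline fish individually and reassess it first.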